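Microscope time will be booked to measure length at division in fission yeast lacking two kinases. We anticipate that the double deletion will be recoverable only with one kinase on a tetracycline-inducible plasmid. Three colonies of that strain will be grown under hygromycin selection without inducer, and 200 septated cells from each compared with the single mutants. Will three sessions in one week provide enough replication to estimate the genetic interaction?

Before counting sessions, consider what all the replicates inherit: a rescue device whose necessity is inferred from construction alone. A genotype can be elusive during selection and still grow well once established. If the device stays, its residual activity biases every sample alike, and repetition cannot average that away.

Here, a little kinase could keep lengths near the single-mutant value, giving a precise underestimate of the interaction. Hygromycin and plasmid carriage could distort it either way. My grounds for thinking the plasmid expendable are narrow and bacterial, so this needs a direct test in your yeast.

Schedule a curing attempt ahead of the imaging. Store the original, passage independent cultures for several days in rich medium without hygromycin or inducer, and confirm the earliest sensitive clones by PCR. Allow time to sequence the parent, intermediate and cured clones, because three agreeing colonies may simply share an earlier mutation. Test any such change by restoring the gene and measuring growth, and by disrupting it in the parent and measuring length.

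If the mutant keeps a plasmid that a control readily loses, or cured cells are very sick or need suppressors, use depletion and quantify the remaining kinase. Otherwise, book the sessions for verified nulls, plasmid-free wild type and single mutants, grown without antibiotic or inducer.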